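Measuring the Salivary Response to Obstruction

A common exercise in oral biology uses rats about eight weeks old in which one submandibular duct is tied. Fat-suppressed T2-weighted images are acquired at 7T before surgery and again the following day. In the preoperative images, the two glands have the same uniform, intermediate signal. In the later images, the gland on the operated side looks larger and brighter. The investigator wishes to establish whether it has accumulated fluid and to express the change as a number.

The standard approach is to interpret high T2 signal as extra tissue water, and its weakness is that some structures are bright in health. The molar pulp horns of these same young rats are an example. They are bright in nearly all sound teeth, so a bright horn beneath a cavity is no evidence of early pulpitis. In the present case, however, the glands were uniform and matched before surgery. There was no naturally bright area to mistake for a response, and the standard approach can be used as it stands.

1. Verify that echo time, repetition time, slice thickness and coil placement were consistent between sessions. If a surface coil was used, correct for its uneven sensitivity.

2. Outline both glands on every slice in which they appear. Exclude the adjoining sublingual glands, lymph nodes, large vessels and any visibly dilated main duct. For intensity measurements, stay slightly inside the border to avoid voxels shared with neighboring tissue.

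3. Divide the mean signal of the operated gland by the mean signal of the opposite gland. Do this for both sessions. The preoperative ratio should lie close to one.

4. Calculate each gland's volume by summing its outlined areas and multiplying by the distance between slice centers.

5. Subtract the preoperative ratio and volume from their postoperative values. Analyze these paired changes with the animal as the unit, and include sham-operated rats if the effect of surgery itself must be separated from that of obstruction.

A rise in the ratio, particularly with enlargement, supports fluid accumulation. The images alone do not reveal how much of that fluid is retained saliva and how much is interstitial edema. Where that distinction matters, or where inflammatory cells are of interest, the glands should also be examined histologically.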